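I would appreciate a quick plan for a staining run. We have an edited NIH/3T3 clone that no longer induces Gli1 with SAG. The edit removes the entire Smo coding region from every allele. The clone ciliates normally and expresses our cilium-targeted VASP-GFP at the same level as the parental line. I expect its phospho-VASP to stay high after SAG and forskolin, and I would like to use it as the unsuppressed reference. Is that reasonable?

Yes, it is. A failure to induce Gli1 is a poor guide to this reporter when cells make an altered SMO protein, because a mutant such as W622A/R632A/R633A can still lower the signal. Your clone has no Smo coding region, so there is no protein to retain that activity. Expect a high signal and use the clone as planned.

Treat both lines with vehicle or 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes. Adjust forskolin until the response is intermediate, and confirm that H89 blocks it. Outline cilia on GFP in sum projections and expand each outline by about ten pixels to make a background ring. Subtract the ring mean from the ciliary mean in both channels, divide phospho-VASP by GFP, and compare biological replicate means.

SAG should lower the ratio in parental cells and leave the clone unchanged. Experience with this assay is mixed across labs, and endogenous SMO may suppress less clearly than an induced transgene, so verify the parental drop in your first run.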